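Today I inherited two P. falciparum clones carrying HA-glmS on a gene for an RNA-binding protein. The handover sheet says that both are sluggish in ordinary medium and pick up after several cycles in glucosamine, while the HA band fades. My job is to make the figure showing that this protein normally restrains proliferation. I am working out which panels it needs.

I should add the unmodified parent to both the growth and expression panels, with and without glucosamine. The insertion might cause overexpression, which would slow my clones until treatment reverses it. HA blots cannot test that against an untagged parent, so I need targeted mass spectrometry on stage-matched samples. I will express every normalised value relative to the untreated parent. If the clones start well above one, and both abundance and growth approach parental values on treatment, the figure suggests relief from excess protein. It would not establish a normal restraining role.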